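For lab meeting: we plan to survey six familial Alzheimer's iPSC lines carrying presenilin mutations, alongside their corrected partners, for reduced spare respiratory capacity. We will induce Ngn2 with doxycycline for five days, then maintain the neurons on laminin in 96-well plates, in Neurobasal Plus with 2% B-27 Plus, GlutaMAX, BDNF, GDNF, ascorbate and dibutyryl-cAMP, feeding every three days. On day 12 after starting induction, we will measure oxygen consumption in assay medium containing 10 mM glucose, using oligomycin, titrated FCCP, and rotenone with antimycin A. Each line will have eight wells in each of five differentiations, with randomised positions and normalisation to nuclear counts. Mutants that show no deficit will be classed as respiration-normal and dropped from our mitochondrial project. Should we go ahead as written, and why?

Your design handles most of the usual worries. Corrected partners address genetic background, five differentiations capture batch variation, randomisation and nuclear counts cover position and cell number, and titration guards against the wrong FCCP dose. The harder issue is whether a negative result justifies dropping a line.

Doxycycline inhibits mitochondrial translation, but 12 − 5 = 7 days without it should allow substantial recovery, making it a lesser concern. Glucose as the only fuel could cap maximal respiration, although it remains a reasonable test of what intact neurons can sustain.

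The maintenance medium is harder to dismiss, because it acts until the assay. B-27 Plus and ascorbate supply antioxidants, while dibutyryl-cAMP and BDNF can promote mitochondrial biogenesis through CREB and PGC-1α. Raising cAMP can also help reacidify lysosomes. Oxidative stress and impaired lysosomal clearance are plausible routes from mutant presenilin to poor respiration, so you may be treating the defect while growing the cells. Corrected partners cannot expose a rescue that mainly benefits mutants, and an hour in assay medium would not undo it. Results on antioxidant masking differ between labs, so this is a risk rather than an established effect, but more replicates would not resolve it.

Day 12 is also early. A defect that depends on accumulated damage may not have appeared, especially with that protection.

I would therefore run the survey, but change the exclusion rule with two precautions. First, from day 7, grow sister wells of every pair in ordinary antioxidant-free B-27 without ascorbate or dibutyryl-cAMP, keeping the neurotrophins for survival, and compare the mutant-to-corrected difference between media. Second, retest apparently normal pairs at around day 28, dropping a line only if its confidence intervals exclude a meaningful deficit in both media.

I expect any deficits to be clearer in the older, less protected neurons, though I am only moderately sure of that. I am much surer that a negative under the present conditions would not establish normal respiration.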